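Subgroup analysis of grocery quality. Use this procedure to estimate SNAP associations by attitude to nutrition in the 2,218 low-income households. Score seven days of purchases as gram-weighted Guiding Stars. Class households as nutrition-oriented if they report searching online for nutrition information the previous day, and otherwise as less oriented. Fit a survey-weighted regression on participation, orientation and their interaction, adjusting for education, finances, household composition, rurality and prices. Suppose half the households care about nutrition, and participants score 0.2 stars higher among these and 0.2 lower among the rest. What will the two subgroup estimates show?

The trait of interest is a lasting concern for nutrition, but it must pass through several steps to reach the regression. A household that cares must have internet access, use it for nutrition information, happen to have done so yesterday, and report it. Most caring households will drop out along the way, especially at the one-day window. They remain in the analysis, however, labelled as less oriented alongside those who really do not care.

As a rough illustration, suppose one caring household in ten searched yesterday and almost nobody else did. The oriented group then contains about 110 households, with a true SNAP association of +0.2 stars. The other group contains about 1,000 caring households at +0.2 and 1,109 others at −0.2. With similar participation rates and weights, these average to about −0.01. Even if three caring households in ten searched, the figure would be only about −0.04. Reaching just −0.1 would require two-thirds of caring households to have searched on that particular day, which is implausible. Survey weighting and the listed covariates cannot sort them back into the right group.

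Leakage in the other direction matters less. Some indifferent households will search for incidental reasons, but if they made up a tenth of searchers, that group's estimate would fall only to +0.16.

The oriented estimate should therefore be near +0.2 or somewhat below, with a wide interval because the group is small, while the less oriented estimate will be close to zero instead of −0.2. The interaction shrinks from 0.4 to roughly 0.2 and may be inconclusive, and the negative association among indifferent households is hidden. Recovering it requires a measure of habitual orientation, such as usual label use or searching over a much longer period. Otherwise the groups should be described only as previous-day searchers and nonsearchers.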